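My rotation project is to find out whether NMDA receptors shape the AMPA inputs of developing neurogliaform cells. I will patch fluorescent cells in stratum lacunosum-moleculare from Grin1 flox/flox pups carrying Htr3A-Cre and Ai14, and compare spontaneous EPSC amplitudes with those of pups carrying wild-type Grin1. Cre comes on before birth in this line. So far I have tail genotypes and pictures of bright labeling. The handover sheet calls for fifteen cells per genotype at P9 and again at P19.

Fifteen labeled mutant cells would probably include only about four with no synaptic NMDA current. With this driver, roughly a quarter lose it all, another quarter are hypofunctional, and half keep NMDA/AMPA ratios above 1. Averaging them could halve my effect. Embryonic onset is no guarantee, and I should expect no better at P19 than at P9. The allele works almost completely with Nkx2.1-Cre, so it is this particular combination that needs calibrating.

1. I will measure the ratio in every cell, which matters more than anything else. After collecting spontaneous events with GABA receptors blocked, I will record the evoked AMPA peak at −70 mV, block AMPA receptors, and record the NMDA peak at +50 mV with the same stimulus. The ratio is NMDA divided by AMPA. A subset gets AP5 for confirmation.

2. I will set a cutoff for each age at the lower limit of controls from the same lineage. For juveniles it should be near 1.

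3. I will budget recordings as cells needed divided by the affected fraction. Fifteen below the cutoff means about 30 mutant recordings per age, and fifteen nulls means about 60.

4. I will plot event amplitude against the ratio and analyze the two sides separately. AMPA currents can double after receptor loss and sit in my denominator, so any relationship must also hold up against absolute NMDA current.

5. I will use escapers and unlabeled neurogliaform cells as controls within mutant slices. If both resemble wild type while low-ratio cells differ, the effect is probably cell autonomous. A shared shift suggests a network effect.

6. If I add current clamp later, I will first calibrate a proxy, such as spontaneous event rate, against the ratio, and never test the variable I selected on.

These fractions have thin support, so I will revise them after the first litters. My groups will describe function, since currents cannot establish genotype.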